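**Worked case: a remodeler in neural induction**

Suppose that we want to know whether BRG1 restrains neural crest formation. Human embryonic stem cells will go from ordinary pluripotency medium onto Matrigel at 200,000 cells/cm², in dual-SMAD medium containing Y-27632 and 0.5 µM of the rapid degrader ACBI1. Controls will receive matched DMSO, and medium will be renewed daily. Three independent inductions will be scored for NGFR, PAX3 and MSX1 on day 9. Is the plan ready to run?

Solvent effects on differentiation are the familiar objection, but the matched DMSO wells account for them. Less conspicuous is that one medium change starts two processes: the removal of a regulator, and the decision it is thought to govern.

Whenever these start together, the decision may be under way before the perturbation takes hold. Even rapid destruction leaves some protein for a while, and the state that the protein maintained may outlast it. Further treatment need not reverse a choice already made.

Here the regulator is BRG1, and the decision begins with SMAD inhibition. One of those delays probably operates, although which is unknown. With this schedule, expect all three markers to remain at control levels despite nine days of dosing. Three concordant inductions would then persuade us, wrongly, that BRG1 has no bearing on crest formation.

The plan needs revising, because ACBI1 must precede induction however quickly it acts. Add 0.5 µM, or matched DMSO, in pluripotency medium 24 hours beforehand. On day 0, confirm in parallel wells that BRG1 is lost and that OCT4 and NANOG remain, then induce and dose daily through day 9. Expect raised dorsal transcripts and, by day 6, a crest minority of roughly a tenth, gated as NGFR-positive and negative for both SOX2 and PAX6. To locate the sensitive period, compare this continuous arm with two series. In one, start on day 0, 1, 2 or 3 and treat to the end. In the other, start on day −1 and wash out on day 0, 1, 2 or 3.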